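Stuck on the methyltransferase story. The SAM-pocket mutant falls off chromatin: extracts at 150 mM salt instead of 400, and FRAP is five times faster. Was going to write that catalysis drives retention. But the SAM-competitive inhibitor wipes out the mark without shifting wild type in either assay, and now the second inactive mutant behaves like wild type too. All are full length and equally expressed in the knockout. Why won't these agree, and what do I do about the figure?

They do agree if catalysis isn't needed for retention. The inhibitor and second mutant independently remove activity without loosening binding, so the SAM-pocket mutant probably has an additional defect.

- Most likely, the substitution destabilizes or reshapes the domain, weakening a contact with chromatin or a partner. Equal expression of full-length protein doesn't establish folding. Compare melting temperatures by nanoDSF or a cellular thermal shift assay, and co-IP known partners. If either is abnormal, try a more conservative substitution.
- Pocket occupancy may stabilize the chromatin-binding conformation. The inhibitor fills the pocket and the second mutant may still bind SAM, leaving only your outlier empty. Measure SAM binding for all three proteins by ITC or a ligand-induced thermal shift, then test an independent, well-folded mutant that can't bind SAM.
- The residue may contact the nucleosome directly. Check whether it is exposed in the structure, and compare nucleosome binding by gel shift without cofactor.

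I'd start with melts of all three purified proteins, alone and with SAM or inhibitor, since that addresses stability and pocket binding together. Bear in mind that cofactor can copurify and make wild type look more stable. Run the co-IPs even if the melts look normal, because a mutant can fold and assemble with its core subunits yet lose the partner that anchors it. Blot for endogenous chromatin-bound partners, comparing the amount per recovered enzyme across all three proteins.

Also confirm that the second mutant fails to restore the mark in the knockout, because residual activity would weaken that control.

For the figure, change the claim to "Catalytic activity is dispensable for chromatin retention." Show wild type with vehicle, wild type with inhibitor, and both mutants side by side for the mark blot, salt extraction and FRAP. Keep the pocket mutant in, and say that its defect isn't explained by loss of methylation. That figure stands even if the follow-up is inconclusive. Just avoid using that mutant as your catalytically dead control elsewhere, and recheck any phenotypes that rest on it with the second mutant.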